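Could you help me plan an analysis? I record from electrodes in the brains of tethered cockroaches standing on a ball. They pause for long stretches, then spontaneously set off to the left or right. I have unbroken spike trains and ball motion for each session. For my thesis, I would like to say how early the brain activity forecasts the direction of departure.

The standard analysis stacks departures at time zero and finds where decoding first beats chance. Its flaw is that it ignores all the times a leftward pattern came and went while the insect stood still. A slowly drifting pattern can yield a long accuracy ramp while forecasting nothing, and the ramp's length then tells you its relaxation time. Here is what I would do.

Above all, make the pauses your dataset. Step through them at a fixed interval, taking only the spikes preceding each step. Tag every window with the next departure's direction, and also with left, right or nothing within, say, one, three and ten seconds. Leave the many empty windows in your test set. Don't sort by time until departure, or you will have aligned the data again.

Then fit forecasts with and without spikes and evaluate them on withheld blocks. The drop in log loss estimates I = H(R) − H(R|S), the uncertainty about outcome R removed by signal S. Score which way and when separately. Your thesis can claim the horizons at which direction forecasts improve.

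If you also show an aligned plot, build it a proper null. Shuffled labels only establish that the selected epochs differ, which drift ensures anyway. Cluster the firing patterns, estimate the transition matrix at step Δt, and take its eigenvalue λ of second-largest magnitude. Your relaxation time is τ = −Δt/ln|λ|. Let held-out likelihood set the history length, and vary the cluster count to see that τ stays put.

Now run that model as an artificial cockroach, departing from direction-linked states whenever an independent random gate opens, at your animals' overall rate. If your aligned decoder gives the same ramp there, the ramp cannot establish early commitment.

Record generously. These steps have only model support, so rehearse them on the artificial data. Where pauses are comparable to τ, drift may really forecast direction.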